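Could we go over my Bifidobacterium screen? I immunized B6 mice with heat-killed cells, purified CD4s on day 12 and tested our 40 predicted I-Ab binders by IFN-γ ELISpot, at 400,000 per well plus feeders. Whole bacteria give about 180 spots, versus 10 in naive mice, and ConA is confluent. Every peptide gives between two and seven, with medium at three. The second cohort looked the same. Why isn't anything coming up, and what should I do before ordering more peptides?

Priming, presentation and detection all work, so I suspect the design. Your 180 spots are probably spread over many epitopes, and one responder per 100,000 CD4s adds only four spots per well. Real epitopes could be hiding in your background.

Before ordering more, reverse the screen, so peptides expand the rare cells and bacteria test natural processing:

1. Immunize subcutaneously with pools of about nine peptides, 100 µg each, plus 25 µg LPS in incomplete Freund's. Include adjuvant-only mice.
2. On day 12, recall CD4s separately with subpools of three (25 µg/ml each), titrated killed bacteria, medium, irrelevant peptide and ConA.
3. Subtract medium counts and require both peptide and bacterial recall to exceed the adjuvant-only controls. Peptide recall alone only shows immunogenicity.
4. Repeat with promising subpools or single peptides. If you're studying colonization, confirm that it also primes those cells, using tetramer enrichment.

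Less likely, the peptides are too dilute or poorly dissolved, so check the stocks for precipitate. The bacteria could also trigger IL-12 from the feeders, driving bystander IFN-γ, which naive controls don't fully exclude. Test whole-bacteria recall with MHC II blockade (M5/114, about 10 µg/ml), an isotype control and an unrelated bacterium.

With roughly 2,000 proteins, 40 picks can still all miss. If nothing passes, test cell wall, membrane, cytosolic and secreted fractions at around 1 to 10 µg/ml on bacteria-primed and naive CD4s. Split the active fraction by chromatography or SDS-PAGE and identify its proteins by mass spectrometry. Express the best candidates in E. coli and test them as heat-killed cells against an empty-vector control. Only then order 15-mers overlapping by 11 across the positive proteins. Testing a few sequenced relatives can shorten the list, since the epitope should be shared by the strains that stimulate.

If the signal spreads too thinly across fractions, expand a T cell line on bacteria or make hybridomas, and use those to screen a genomic expression library. Hybridomas give you unlimited cells and largely ignore the innate stimuli in crude preparations.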